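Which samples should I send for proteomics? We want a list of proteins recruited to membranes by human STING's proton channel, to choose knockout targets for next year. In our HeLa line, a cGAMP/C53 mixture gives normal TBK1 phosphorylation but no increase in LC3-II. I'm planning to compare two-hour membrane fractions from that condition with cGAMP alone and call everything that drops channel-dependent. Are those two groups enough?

That comparison could fill your list with proteins that merely need STING to move. C53 applied with cGAMP can confine STING to pre-Golgi puncta. TBK1 is activated there anyway, so your blot cannot tell channel block from failure to reach the later vesicles. Your main comparison should use C53 added after Golgi arrival.

Work out the conditions before booking the instrument:

1. Fix cells 0, 30, 60, 90 and 120 minutes after cGAMP. Stain for STING, LC3 and either GM130 or Golgin97. Skip TGN46, which relocates on activation. If you introduce STING, a low-expressing clone improves synchrony.
2. Calculate Golgi-overlapping STING intensity divided by total STING intensity per cell. Pick the peak that precedes LC3 puncta. About 30 minutes is typical for U2OS with 1 µM cGAMP, but measure yours.
3. Deliver cGAMP in digitonin buffer for 5–10 minutes, then return the cells to medium without C53.
4. Add C53 at your chosen time and maintain it until collection, two hours after stimulation. Waiting too long produces a false negative, because established lipidation is not reversed.
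5. Prepare cGAMP-only, C53-only and simultaneous-addition samples alongside. Avoid preincubation, as C53 itself induces similar puncta.
6. On matched coverslips, confirm that STING reaches and exits the Golgi. Use confocal imaging to separate the stacks from neighboring vesicles.
7. Check that delayed C53 nearly eliminates LC3 lipidation and the lyso-pHluorin puncta normally seen at 60–120 minutes, while preserving phospho-TBK1.

Prioritize proteins whose cGAMP-induced recruitment falls with delayed C53. Those lost only with the mixture may depend on trafficking, or may have been recruited before the delayed dose. Even your best hits remain candidates, because C53 could have other effects.

The transport block is documented in only a few lines, with inconsistent results across labs. Your simultaneous-addition coverslip will show whether it affects your HeLa cells.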